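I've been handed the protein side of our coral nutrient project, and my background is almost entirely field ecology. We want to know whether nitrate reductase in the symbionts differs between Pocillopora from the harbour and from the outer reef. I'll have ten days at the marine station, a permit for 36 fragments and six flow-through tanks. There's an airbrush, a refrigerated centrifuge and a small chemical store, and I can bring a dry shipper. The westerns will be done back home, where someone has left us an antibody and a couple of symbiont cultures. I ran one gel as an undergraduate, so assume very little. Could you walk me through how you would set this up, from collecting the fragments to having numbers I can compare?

I would freeze some fragments at collection and induce the enzyme in others. It mainly accumulates when starved symbionts meet nitrate, so field samples alone could all be blank, even if they use nitrate.

1. Before travelling, practise with an experienced colleague. Keep cultures nitrogen-free for four days, then give 500 µM nitrate (positive control) or ammonium (negative) for six hours in light. Look for a band near 110 kDa. Pilot step 3 on aquarium Pocillopora at 0, 3 and 6 hours, since coral signals are weak and brief, and recently fed colonies may need longer depletion. If that fails, plan nitrate uptake incubations at the station.

2. Collect three 4 cm fragments from each of six well-separated colonies per site, matching depth, sampling near midday and alternating sites daily. Freeze one per colony, plus filtered water for nitrate and ammonium.

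3. Hold the rest unfed for 24 hours in aerated, nitrogen-free artificial seawater (bring salts) at reef temperature, with flow off and sites balanced across tanks. Freeze one per colony, add 50 µM sodium nitrate in the light, and freeze the last three hours later.

4. Freeze labelled fragments immediately in the fully charged shipper, checking that it lasts the whole trip. Store at −80 °C.

5. At home, airbrush tissue into cold buffer with protease inhibitors, homogenise, pellet symbionts at 1,500 g for five minutes and wash twice. Save material to identify host and symbiont genetically, since either could differ between sites.

6. Break the cells with glass beads, confirm breakage microscopically, spin and measure supernatant protein by BCA assay.

7. Load about 30 µg per lane, with both sites and a pooled induced-culture reference on every gel. Transfer, stain for total protein, then probe following the antibody datasheet.

8. Measure unsaturated bands in ImageJ. Divide each by its lane's total protein, then by the same ratio for the reference.

Compare sites with Welch's t-test, using one value per colony, separately for field levels and the rise after nitrate. A difference describes these two sites, but cannot alone show that nutrients caused it.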